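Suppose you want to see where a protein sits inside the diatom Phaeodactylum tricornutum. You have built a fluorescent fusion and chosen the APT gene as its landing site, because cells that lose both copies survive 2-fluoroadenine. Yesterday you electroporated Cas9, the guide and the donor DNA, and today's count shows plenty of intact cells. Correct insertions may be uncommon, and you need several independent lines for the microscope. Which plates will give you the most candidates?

The number of knockouts you recover depends on the agar as well as on the editing. In this diatom, substantially more fresh APT knockouts form colonies when the drug plates also contain adenine.

So rest your cells for about two days, then spread them on half-salinity L1 agar with 10 µM 2-fluoroadenine and 5 µg/ml adenine. Wait at least two weeks, restreak, genotype both alleles, and confirm the insertion separately.

Some of you will object that these mutants have lost the enzyme for salvaging adenine, and that this dose makes wild-type cells sick. Both points are true, but acting on them costs you colonies. Nor does the supplement spoil the selection. Why it helps remains unexplained.

The direct evidence is limited, so split your first batch evenly between drug plates with and without adenine. Compare confirmed edited colonies per cell plated, and check that cells given no guide grow on neither. And please do not assume that the benefit carries over to another alga or another marker.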